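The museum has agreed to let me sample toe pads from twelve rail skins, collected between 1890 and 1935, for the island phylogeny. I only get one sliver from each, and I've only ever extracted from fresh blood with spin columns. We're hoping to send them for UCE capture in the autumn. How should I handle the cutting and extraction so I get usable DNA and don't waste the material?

Use a protocol designed for short fragments, since much of the DNA will be under 150 bp and standard blood columns lose the smallest pieces. Work in a room free of PCR products and fresh bird DNA, with new reagents and a blank per batch. Rehearse on expendable old skin first.

Cut about 2 by 3 mm from a fleshy pad, as the curator allows, changing blade and gloves between birds. Store it dry, reserve half if size permits, and ask about arsenic treatment.

Rinse in ethanol, then buffer, and mince. Digest overnight at 56°C in 180 µl ATL with 20 µl proteinase K. If lumps remain, add more enzyme and 20 µl of 1 M DTT. Bind to MinElute columns with five to ten volumes of PB, wash with PE, and elute twice with 25 µl warm EB into low-bind tubes. Phenol-chloroform often yields more, if you have someone to teach you. Freeze any undigested remains for another attempt.

Check yield by Qubit and size by TapeStation. Tell the provider now that these are historical samples needing no shearing, gentle bead cleanups and capture pools separate from fresh material. Ask about USER treatment to reduce damage errors. Even a few nanograms can work with single-stranded libraries, so keep weak extracts.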